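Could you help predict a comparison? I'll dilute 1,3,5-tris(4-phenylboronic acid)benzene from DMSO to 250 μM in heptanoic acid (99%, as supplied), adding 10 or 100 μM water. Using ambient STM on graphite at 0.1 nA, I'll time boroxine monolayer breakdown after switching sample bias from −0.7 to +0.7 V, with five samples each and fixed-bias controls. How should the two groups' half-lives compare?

The wrong conclusion I can most easily imagine is that water has no effect on breakdown, reached with clean images and stable fixed-bias controls. Those controls test whether switching the bias triggers the change. They cannot tell you whether your two groups really contained different amounts of water, which takes us back to preparing the solutions.

Your additions differ by 90 μM, which is about 1.6 mg per litre, or roughly 2 ppm by mass. For that contrast to dominate, background water would have to be at a few ppm or less. Undried 99% heptanoic acid plausibly contains roughly 0.01 to 0.1% water, equivalent to about 5 to 50 mM. The hygroscopic DMSO adds more, and an open drop exchanges water with room air throughout the scan. Even at the low end, you would be comparing 5.01 with 5.10 mM, a difference of under 2%.

Water is needed to hydrolyse boroxine, so a real dependence is reasonable. However, a rate that is first order in water would change by only about 2% at that low background, and even a third-order dependence would give only about 5%. Differences in humidity, domain size and tip condition are likely to be much larger. Background water need not prevent bias-triggered breakdown, and will probably supply the reactant for it.

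I would expect indistinguishable half-lives, with a ratio near one, and that result would say nothing useful about whether water controls the rate. To test the dependence, dry both solvents, measure the final mixtures by Karl Fischer titration, and scan in a sealed or humidity-controlled cell. Choose water levels that differ severalfold above the measured background, probably in the millimolar to tens of millimolar range. Keep the DMSO fraction constant, and confirm comparable starting coverage and low tip leakage at each level.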